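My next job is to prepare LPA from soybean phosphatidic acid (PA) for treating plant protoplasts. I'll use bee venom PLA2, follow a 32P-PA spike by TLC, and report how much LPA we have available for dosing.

I can't equate vanished PA with LPA. Fluorescent, ether-linked PA digests can contain apparent monoglyceride, which 32P would miss, and soybean PA is an open question. I'll incubate unlabelled PA with and without enzyme, run both in hexane/diethyl ether/acetic acid (60:40:1), and stain with primuline. A monoglyceride standard, at the smallest amount that matters, must show above the origin. Matching spots in both extracts send me back to substrate and handling, a digest-only spot means purifying, and none means continuing. I'll base doses on a phosphate assay of the isolated LPA.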